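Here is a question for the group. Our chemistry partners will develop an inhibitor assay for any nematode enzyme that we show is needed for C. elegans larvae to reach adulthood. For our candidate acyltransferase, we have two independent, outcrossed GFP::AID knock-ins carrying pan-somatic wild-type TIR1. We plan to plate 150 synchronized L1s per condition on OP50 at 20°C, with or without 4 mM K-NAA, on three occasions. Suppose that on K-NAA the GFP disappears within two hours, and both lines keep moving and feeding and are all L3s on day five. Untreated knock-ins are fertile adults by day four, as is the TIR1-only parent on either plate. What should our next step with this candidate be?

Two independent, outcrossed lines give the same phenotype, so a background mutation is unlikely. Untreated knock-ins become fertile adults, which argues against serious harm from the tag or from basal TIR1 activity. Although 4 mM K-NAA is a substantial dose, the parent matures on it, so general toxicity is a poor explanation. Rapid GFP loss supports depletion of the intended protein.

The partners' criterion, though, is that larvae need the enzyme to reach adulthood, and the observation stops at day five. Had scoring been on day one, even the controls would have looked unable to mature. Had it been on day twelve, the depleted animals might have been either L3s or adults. Any endpoint leaves some room for later escape, so what matters is whether day five is late enough for this decision. At 20°C, fed L1s normally reach L3 in a little over a day. These animals are still there more than three days later, after their controls have become fertile. With 150 per condition, two lines and three occasions, not one has even reached L4. Arrest is the natural reading, and a few eventual escapers would hardly make the enzyme less interesting as an inhibitor target.

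Continued movement and feeding argue against dying animals or dauers. Residual enzyme below GFP detection would matter if the worms had developed normally, but here it could only mean that incomplete removal is enough to block them. A different depletion regime might change the stage at which they stop without undoing this controlled positive result.

I would pass the acyltransferase to the chemists now as needed for larvae to reach adulthood, describing the phenotype as L3 arrest through day five after somatic depletion on 4 mM K-NAA. I am confident that it meets their criterion. Whether a catalytic inhibitor can reproduce the loss of the protein is for their work to establish.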